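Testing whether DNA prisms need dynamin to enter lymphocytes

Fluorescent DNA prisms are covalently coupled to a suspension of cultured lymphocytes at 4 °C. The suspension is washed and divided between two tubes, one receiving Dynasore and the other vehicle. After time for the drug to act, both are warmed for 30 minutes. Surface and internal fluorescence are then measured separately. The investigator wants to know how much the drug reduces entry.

Compare the internal signals directly. Subtract the background measured in an aliquot kept cold, average the signal per cell, and calculate percentage inhibition as 100 × (1 − treated internal / vehicle internal). Repeat with independent cell preparations to estimate the uncertainty.

This calculation can mislead when cells meet an inhibitor before they meet the particles. Such pretreatment can reduce binding, even through synthetic anchors, so surface and internal signals both fall and some of the apparent block reflects a smaller starting load. Here, however, the prisms were covalently attached and the excess was removed before the suspension was divided. Both tubes began with the same load per cell, and no binding step remained for the drug to disturb. No binding correction is needed.

Prisms that fail to enter should remain outside, so the treated cells may well have the brighter surface. Dividing by that signal would exaggerate the inhibition. Check viability as usual, and confirm a role for dynamin by an independent approach, since Dynasore has other cellular effects.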